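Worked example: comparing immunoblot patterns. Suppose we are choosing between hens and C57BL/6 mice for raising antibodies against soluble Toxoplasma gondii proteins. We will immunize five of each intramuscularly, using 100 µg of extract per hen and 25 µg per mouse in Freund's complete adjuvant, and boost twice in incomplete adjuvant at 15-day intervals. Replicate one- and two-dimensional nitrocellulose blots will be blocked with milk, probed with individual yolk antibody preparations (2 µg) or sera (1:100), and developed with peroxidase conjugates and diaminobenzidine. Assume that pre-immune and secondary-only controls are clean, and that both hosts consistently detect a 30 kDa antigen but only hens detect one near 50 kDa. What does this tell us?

Immunoblotting conventions were largely developed with mammalian sera, and they assume that the antibody binds denatured protein and is recognized by the conjugate. Yolk IgY meets these requirements with an anti-chicken conjugate, and the shared 30 kDa signal shows that both detection systems work. Unequal sensitivity could still hide a weak mouse response, since 2 µg of yolk antibody and a serum dilution are not equivalent inputs. However, serum at 1:100 supplies roughly tens of micrograms of IgG per millilitre, so the mice are hardly being undersampled. If the 30 kDa signals are comparable, a general sensitivity difference is a poor explanation for a selectively missing band.

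The injection route might also shape the response, especially since a mouse muscle holds little emulsion. Yet both species receive the same route and adjuvants, and Freund's depots deliver the protein mixture to draining lymphoid tissue. Route would have to suppress one specificity in all five mice while sparing another. It is much more likely to affect overall titre, and the mice already receive far more antigen per body weight.

The comparison also assumes that the bands belong to the parasite. Toxoplasma grows in host cells, and if it was harvested from mice, hens could respond to contaminants that mice tolerate. The obvious candidate at 50 kDa is mouse IgG heavy chain, but the anti-mouse conjugate would reveal that in the secondary-only control, which is clean. Another host protein is possible, though less likely in an extract of washed parasites, and a lane of uninfected host material would check this during identification.

The result therefore supports overlapping but different antigen recognition under these protocols. Hens are the better choice for the 50 kDa antigen, while either host serves for the 30 kDa one. It does not show that hens are generally superior or that all mice would fail, because C57BL/6 represents a single MHC haplotype. The two-dimensional spots provide the starting point for identifying both proteins by mass spectrometry.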